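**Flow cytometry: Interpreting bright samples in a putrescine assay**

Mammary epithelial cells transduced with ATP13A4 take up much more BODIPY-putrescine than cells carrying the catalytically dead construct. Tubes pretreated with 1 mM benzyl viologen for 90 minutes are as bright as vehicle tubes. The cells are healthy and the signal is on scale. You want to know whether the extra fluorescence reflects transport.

**Likely cause:** The mutant comparison supports transport, so suspect the blocker. Benzyl viologen lowers native uptake in some cells but can miss uptake driven by overexpressed ATP13A4.

**Remedy:** Switch to the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG. Give parental, wild-type and mutant cells 10 µM MGBG or vehicle for 30 minutes, then 1 µM probe for two hours. Wash and read.

**Check:** Only wild-type fluorescence should drop appreciably, and blockade may be partial. Confirm viability, because overexpressers are sensitized to MGBG. Estimate transporter-dependent uptake as wild-type vehicle minus mutant vehicle.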